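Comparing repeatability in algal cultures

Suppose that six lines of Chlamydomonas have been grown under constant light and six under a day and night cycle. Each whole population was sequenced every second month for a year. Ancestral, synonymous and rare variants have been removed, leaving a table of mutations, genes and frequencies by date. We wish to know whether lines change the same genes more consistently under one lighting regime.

Score each pair of lines by Jaccard similarity, J = |A∩B| / |A∪B|, where A and B are their sets of mutated genes. What enters those sets matters greatly. Mutations seen on only one date, whether fleeting variants or miscalls, inflate the denominator when their genes are private to one line. A regime producing more of them appears less repeatable. Frequency thresholds admit brief spikes, and chance overlap is too small for its subtraction to help.

Therefore, count each mutation's detections within its line before grouping by gene. Make one gene set from everything and another from mutations detected at least twice, fixed or not. For each version, find the difference between regimes in mean within-regime J, and test it by shuffling whole lines between regimes.

If filtering moves the gap towards zero and removes more genes from the less similar regime, transients probably explain it. Check whether those removals follow depth or batch, and whether restoring abundant mutations first seen in the last sample matters. Report both versions, using the filtered one for claims about lasting change.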